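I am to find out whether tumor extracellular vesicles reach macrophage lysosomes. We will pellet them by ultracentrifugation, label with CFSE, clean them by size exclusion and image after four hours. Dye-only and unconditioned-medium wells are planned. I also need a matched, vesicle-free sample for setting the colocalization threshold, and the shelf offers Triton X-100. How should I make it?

Any recipe that starts by destroying the specimen assumes that whatever I detect will vanish with it. Yet detection often needs only a sturdy remnant. Collagenase chops up collagen IV, for instance, but that protein stays prominent in mass spectra, probably because its resistant ends supply strong peptides.

My dye asks only for protein amines, and my column only for large size. Vesicles that withstand detergent could satisfy both, as could protein aggregates. Five minutes in 1% Triton before labeling can leave cells about as fluorescent as untreated material does, though nobody knows which survivor dominates. A threshold set there would discard much of the signal, and I might wrongly report little delivery to lysosomes.

So a Triton-treated sample cannot be called vesicle-free on trust, however dark the other controls are. I will set the threshold from buffer and dye-only wells, and pilot the detergent separately, comparing treated and untreated eluates by particle count, fluorescence and electron microscopy. Remaining bilayers would call for more detergent volume and time. Fluorescent particles without bilayers would justify trying a density gradient. I will accept the sample as a negative only once its labeled particles are demonstrably gone.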